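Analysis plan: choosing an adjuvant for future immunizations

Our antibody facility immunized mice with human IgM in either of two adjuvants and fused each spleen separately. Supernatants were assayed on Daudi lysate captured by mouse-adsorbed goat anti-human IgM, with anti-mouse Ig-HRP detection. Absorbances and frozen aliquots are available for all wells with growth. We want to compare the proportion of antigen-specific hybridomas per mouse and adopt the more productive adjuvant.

Hit counts must be verified before adjuvants are compared. Adsorbed capture serum may still retain mouse IgM, so an adjuvant yielding more IgM secretors could win without yielding more binders. An irrelevant mouse IgM, run without lysate, will test our lot.

We will reassay the aliquots using protein G-HRP, which disregards IgM, on F(ab')2-coated plates, because undigested goat antibody would bind this detector. Wells count as IgG candidates if they require lysate and either score with both detectors or isotype as IgG. For each mouse, we will divide candidates by wells with growth, then compare those proportions between adjuvants.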